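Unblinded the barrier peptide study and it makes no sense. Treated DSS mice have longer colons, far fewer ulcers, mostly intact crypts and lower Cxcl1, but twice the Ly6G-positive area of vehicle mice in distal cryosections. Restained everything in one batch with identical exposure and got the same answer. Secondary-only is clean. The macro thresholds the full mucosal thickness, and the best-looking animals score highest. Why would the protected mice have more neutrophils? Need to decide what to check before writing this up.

They may well not have more. Distal colonocytes express Ly6G themselves, even without inflammation, so I suspect the macro is measuring surviving epithelium, which would make the healthiest mice score highest. Secondary-only and isotype controls won't reveal real expression, and subtracting a healthy baseline won't correct it, because your groups retain different amounts of epithelium.

Overlay the masks on a few high and low scorers with DAPI, and check these possibilities in order.

1. The signal is epithelial. Look for continuous rows of positive cells along the surface or crypts. Staining may vary with clone and fixation, so co-stain healthy colon with EpCAM, expecting epithelial Ly6G distally and little proximally. Count only nucleated, EpCAM-negative cells, excluding mucus, or restrict the macro to lamina propria and submucosa. Score crypt abscesses by hand. If mucus lights up, run a concentration-matched isotype and titrate the primary.

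2. The measurement misses neutrophils in vehicle mice. Ulcer exudate washes off, and a mucosal outline can omit ulcer beds and submucosa. Swelling also dilutes percentage area. Include those regions and report cells per millimetre of colon length.

3. The increase is real. If the masks outline convincing neutrophils with ring-shaped or lobed nuclei, the groups may be at different stages of injury and repair, although lower Cxcl1 makes this less likely. You would need a time course to establish it.

For an independent check, stain adjacent sections for neutrophil elastase or MPO alongside EpCAM. S100A9, or faecal calprotectin if you saved pellets, is only supporting evidence, since inflamed epithelium can contribute to both. Have someone recode the images before you reanalyse, apply one revised rule to every animal, and report the change. Your evidence for protection stands either way, but hold the neutrophil claim until two methods agree.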